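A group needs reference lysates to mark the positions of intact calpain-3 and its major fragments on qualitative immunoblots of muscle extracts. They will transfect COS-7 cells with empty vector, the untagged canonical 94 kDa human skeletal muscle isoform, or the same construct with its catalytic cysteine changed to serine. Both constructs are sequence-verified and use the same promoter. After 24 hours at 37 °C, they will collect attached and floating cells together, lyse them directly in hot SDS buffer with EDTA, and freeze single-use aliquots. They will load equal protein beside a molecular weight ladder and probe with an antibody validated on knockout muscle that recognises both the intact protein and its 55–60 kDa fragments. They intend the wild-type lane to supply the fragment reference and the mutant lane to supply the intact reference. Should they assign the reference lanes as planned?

Calpain-3 cleaves itself rapidly when expressed outside its normal muscle environment. After 24 hours in COS-7 cells, much of the wild-type protein should therefore have passed from 94 kDa to fragments of about 55–60 kDa. A faint or absent intact band would frustrate an attempt to obtain full-length protein from that lane, but here the fragments are what is wanted. They can also be degraded, although continuing synthesis should replenish them, and a position marker needs only a visible band.

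The mutant lacks the cysteine required for catalysis, so it should accumulate largely intact. Replacing one cysteine with serine changes the mass far too little to shift a band, and neither construct carries a tag that would alter migration. Other cellular proteases might clip a little of the mutant, but that would not move the remaining 94 kDa band. Unequal accumulation of the two proteins is similarly harmless, because no quantities are being compared.

Could preparation remove or obscure either species? Collecting floating cells retains any that detached because they expressed an active protease. Direct lysis in hot SDS recovers poorly soluble material and, with EDTA, rapidly stops further cleavage, while single-use aliquots avoid repeated thawing. The antibody recognises both forms, so the fragments will not escape detection through loss of their epitope. Its validation on knockout muscle does not cover COS-7 proteins, but the empty-vector lane will identify any such cross-reacting bands.

The constructs encode the canonical skeletal muscle isoform, and autolysis is a property of the enzyme itself, so the products should be suitable markers for human muscle extracts. Their relative intensities may differ from those in muscle without affecting that use, and the ladder provides an independent check on size.

The lanes should be assigned as planned, with wild type marking the fragments and the mutant marking intact calpain-3. Confidence in this assignment is high, and the first blot will confirm it without any additional controls.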